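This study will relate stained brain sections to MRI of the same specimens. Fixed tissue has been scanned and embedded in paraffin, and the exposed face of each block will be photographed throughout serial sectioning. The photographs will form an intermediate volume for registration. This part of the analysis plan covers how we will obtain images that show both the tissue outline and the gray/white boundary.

The embedding wax transmits light, so frontal photographs would mix the cut plane with deeper anatomy. Exact Brewster geometry solves this but leaves knife lines stronger than the tissue contrast. We will therefore offset the illumination deliberately.

The camera and a broad source will start on opposing sides, roughly 57° from normal, with a polarizer transmitting the s component. On a face containing gray and white matter, the source alone will be lifted a few degrees and pointed down at the block. Among several such positions, we will keep the one with the clearest anatomy and negligible subsurface signal. Remaining lines will be filtered digitally, because lifting the source until they vanish reveals buried tissue.

Intensity rules will be set from anatomical landmarks after the lighting is fixed, since gray and white matter may exchange brightness order. Frames will be rectified against a grid and aligned along the microtome's travel before 3D registration.

Support for this approach is limited and qualitative. Acceptance will require agreement with stained sections and no evident depth smearing in resliced views.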